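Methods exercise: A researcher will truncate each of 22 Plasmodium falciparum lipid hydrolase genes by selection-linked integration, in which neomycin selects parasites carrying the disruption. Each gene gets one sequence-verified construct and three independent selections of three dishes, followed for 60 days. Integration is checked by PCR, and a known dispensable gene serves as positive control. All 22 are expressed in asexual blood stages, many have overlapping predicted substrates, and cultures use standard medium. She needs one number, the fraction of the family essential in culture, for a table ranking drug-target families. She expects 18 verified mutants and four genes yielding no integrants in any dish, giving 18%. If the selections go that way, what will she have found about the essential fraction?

Selection-linked integration reveals dispensability when a construct recombines, the target's own promoter drives enough neomycin resistance, and the disrupted parasite grows. An empty dish indicates essentiality only if the first two conditions hold.

The 18 mutants are the simpler case. Provided that PCR shows loss of the intact locus and the truncations remove catalytic function, these genes are individually dispensable in standard medium. Overlapping substrates could conceal jointly essential activities, and the medium could supply lipids that are scarce in a host. Both matter for drug discovery, but neither alters a count of genes individually essential in culture.

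The four failures require more care. Nine dishes followed for 60 days make bad luck unlikely and give moderately slow growers time to emerge. However, all nine share one construct and one locus, so a systematic obstacle would recur in each. Sequencing establishes that the construct is correct, but an early truncation requires a short homology region, which may recombine poorly. Blood-stage expression establishes that the promoter is active, but it may still be too weak or too briefly active to confer resistance. The positive control has its own homology region and promoter, so it excludes neither problem.

These possibilities are large enough to matter. If all 22 genes were dispensable and the method worked at four loci in five, about four would still yield nothing. Even two technical failures would halve the estimate from 18% to 9%. Further identical selections could not distinguish these cases, whereas conditional disruption of the four genes could, because growth would be observed after an established line lost the gene.

She will therefore have found 18 dispensable genes and four unresolved candidates, placing the individually essential fraction between 0% and 18%. The table should report 18% as an upper bound.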